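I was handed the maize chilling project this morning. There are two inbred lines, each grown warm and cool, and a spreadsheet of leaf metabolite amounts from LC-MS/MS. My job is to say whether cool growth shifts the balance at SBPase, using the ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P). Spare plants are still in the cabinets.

Most of what gets measured as SBP in maize can stay unlabelled in ¹³CO₂, and cassava has a similar problem. Whether that is inactive SBP or something mimicking it, our standards cannot tell me.

So I need an hour's labelling time course for each line at each temperature, since I cannot assume equal bias. I'll scale SBP and S7P by the share of their molecules carrying label at the plateau, then show the ratio before and after. Until then, I'll report only chilling effects that remain when I drop the SBP column.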